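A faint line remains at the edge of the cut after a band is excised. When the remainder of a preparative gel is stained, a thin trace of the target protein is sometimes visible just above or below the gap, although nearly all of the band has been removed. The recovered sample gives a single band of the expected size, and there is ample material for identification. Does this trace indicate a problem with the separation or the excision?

No, a faint trace beside the cut is normal. A band is most concentrated at its centre and tails off on either side, so a tight cut leaves a little behind, and staining is sensitive enough to reveal it. Slight curvature of the band or a small offset from the guide lane has the same effect.

A single recovered band of the right size, with ample material, shows that both the separation and the excision worked. Go ahead with identification, and don't bother extracting the remnant.

Keep cutting the same way next time, since a wider slice adds gel and risks including neighbouring proteins for very little extra yield. If material is ever scarce and the adjacent region is clear, take about another millimetre on each side and keep those strips in a separate tube.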